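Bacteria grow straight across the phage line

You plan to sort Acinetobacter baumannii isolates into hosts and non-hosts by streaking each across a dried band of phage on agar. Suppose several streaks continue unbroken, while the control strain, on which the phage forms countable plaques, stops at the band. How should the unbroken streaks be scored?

Leave them unscored for now. Some A. baumannii phages replicate in broth on strains whose lawns they leave intact, and streaks also depend on visible killing on agar.

Culture each isolate in triplicate with 10^4 plaque-forming units/ml for three days, transferring 1:100 daily. Run phage alone, isolate alone and phage with the control strain in parallel. Titrate the filtrates on the control strain. If the controls behave, score titres far above 1 unit/ml as replication, without assuming growth suppression. Where the phage disappears, as it often will, score "no infection detected".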